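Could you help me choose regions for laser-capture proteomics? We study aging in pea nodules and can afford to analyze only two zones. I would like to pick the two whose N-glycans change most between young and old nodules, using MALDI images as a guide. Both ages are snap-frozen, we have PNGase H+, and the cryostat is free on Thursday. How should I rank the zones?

A glycan image forms when sprayed enzyme frees sugars from proteins held in a section. In unfixed cryosections, those proteins may wash out or remain inaccessible, which could leave you ranking noise. Your choice of zones therefore depends first on preparation.

1. Reserve nodules for proteomics. Put the others, intact, in 10% formalin for 24 hours, then rinse, dehydrate and embed in paraffin.
2. Mount 7 µm sections of both ages together on an indium tin oxide slide. Bake, dewax and rehydrate.
3. Steam for 30 minutes in citraconic buffer near pH 3. Desiccate immediately, skipping the water exchange so that the enzyme has its acidic conditions.
4. Digest with sprayed PNGase H+ for two hours in a humid chamber at 37°C, add CHCA and image with 50 µm pixels.
5. Match sodium adducts within 3 ppm, discarding sialylated matches, plain hexose oligomers and off-tissue signals. Rank zones by changes that recur across plants.

Support for this preparation is limited and experience elsewhere is mixed. Verify that a spare nodule yields xylosylated and fucosylated glycans before spending the proteomics budget.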